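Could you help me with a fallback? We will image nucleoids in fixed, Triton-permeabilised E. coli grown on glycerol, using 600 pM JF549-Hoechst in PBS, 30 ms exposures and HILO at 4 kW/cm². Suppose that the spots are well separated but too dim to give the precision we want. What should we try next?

Look at the ingredient that you never had to optimise. When a technique works in ordinary saline, nobody asks whether it works best there, although the liquid around a fluorophore can alter its output. Your PBS is giving away photons, and you could end up blaming the probe or the laser.

Rhodamine–Hoechst probes need no switching buffer, but they are brighter in Tris with cysteamine (MEA), probably because the dye's local environment changes. Don't let the thiol's reputation for causing dark states deter you, as binding events last about as long as in PBS. The gain is largest for JF503-Hoechst, from roughly 18 to 12 nm, so expect less with yours. Make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjust to pH 8.0 after adding the MEA, and reimage at the same settings.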